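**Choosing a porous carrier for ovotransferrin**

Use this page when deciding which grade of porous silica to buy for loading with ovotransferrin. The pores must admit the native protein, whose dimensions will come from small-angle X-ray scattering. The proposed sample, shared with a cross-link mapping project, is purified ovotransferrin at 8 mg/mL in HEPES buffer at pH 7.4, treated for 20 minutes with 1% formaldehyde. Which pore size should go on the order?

1. Omit the 1% formaldehyde. It aggregates purified ovotransferrin within ten minutes, which would steer you toward oversized pores, even if most mapped links looked correct.
2. Cross-link for 30 minutes with freshly dissolved 1 mM bis(sulfosuccinimidyl)suberate (BS³), because this keeps the protein's outline.
3. Add Tris-HCl, pH 8, to 20 mM to consume leftover reagent.
4. Overlay the background-subtracted curve on that of untreated protein, since extra low-angle intensity exposes aggregates.
5. Take the dimensions from a curve that matches, and order pores wide enough to admit them.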